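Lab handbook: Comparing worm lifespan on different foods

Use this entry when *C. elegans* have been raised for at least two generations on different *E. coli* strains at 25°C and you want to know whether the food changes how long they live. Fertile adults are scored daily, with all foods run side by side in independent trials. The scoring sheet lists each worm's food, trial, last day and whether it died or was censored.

1. Name the generalized Wilcoxon test as primary before scoring begins. Food mainly changes early-adult mortality here, and the curves later converge or cross, so logrank can miss a mean lifespan difference of about 15%.
2. For each food against the control, run R's `survdiff(Surv(day, dead) ~ food + strata(trial), data = pair, rho = 1)`, which emphasizes early deaths. Correct for multiple comparisons.
3. Report logrank (`rho = 0`) too, so readers see both weightings.
4. Give the Kaplan-Meier mean difference with its confidence interval, because a logrank p-value cannot bound the effect.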